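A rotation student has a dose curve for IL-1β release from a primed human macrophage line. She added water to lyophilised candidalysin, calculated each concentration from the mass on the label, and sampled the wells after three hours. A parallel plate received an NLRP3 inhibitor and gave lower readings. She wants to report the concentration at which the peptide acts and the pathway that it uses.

Begin with what enters a well. The nominal concentration C is the sum of dispersed peptide and peptide held in microparticles. If a fraction f is dispersed, cells receive fC in that form and (1 − f)C as solids. For candidalysin in water, f can be small, and the apparent effective dose can be roughly tenfold too high.

The solids also act, because macrophages engulf them and can activate NLRP3. The ELISA pools IL-1β from both sources, so inhibition cannot reveal which source needed NLRP3.

It follows that the solids must be minimised first. Dissolve dry peptide in neat DMSO at 1 mM, using a volume in µL of 1,000,000 × net mg ÷ molecular weight. Prepare 100× doses in DMSO, dilute 1:50 in serum-free medium, and add 50 µL to 50 µL of culture. Match controls at 1% DMSO. Concentrate on 1 µM and below, measuring LDH too.

Confirm at 200× that microparticles are absent, then repeat the inhibition. Laboratories disagree on this effect, so run the water preparation alongside. NLRP3 dependence found only there points to particles.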